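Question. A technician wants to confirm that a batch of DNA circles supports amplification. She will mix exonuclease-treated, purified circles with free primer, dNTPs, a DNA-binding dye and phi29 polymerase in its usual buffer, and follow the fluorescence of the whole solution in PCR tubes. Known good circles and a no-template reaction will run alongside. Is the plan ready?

Model answer. Leftover linear DNA is the obvious concern, but the exonuclease treatment deals with it.

The reaction resembles those used for molecule counting, where products grown against a support can spread until they are miscounted. On streptavidin glass, the usual buffer gives faint rolling circle products with several peaks, probably through sticking, and 15% PEG 4000 is added to obtain one spot per circle.

That problem requires a surface on which anchored products spread. Here the primer is free, so the DNA grows in solution, and the instrument sums its fluorescence without resolving shapes.

The plan is ready. She should use the usual buffer and accept the batch if its signal, like the positive control's, rises clearly above the no-template trace.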